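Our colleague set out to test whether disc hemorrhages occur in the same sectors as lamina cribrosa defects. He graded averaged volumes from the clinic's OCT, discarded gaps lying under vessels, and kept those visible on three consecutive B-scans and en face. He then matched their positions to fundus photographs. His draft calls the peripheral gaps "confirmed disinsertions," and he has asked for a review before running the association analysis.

The word "confirmed" goes beyond these data. His checks address noise and vessel shadows, but leave scleral birefringence untested. Conventional OCT sees only the polarization component that matches its reference beam. Scleral collagen alters polarization, so an intact laminar border can show a nearly vertical dark band that passes every check he used. Such bands would put false defects on his sector map.

I recommend the following before any analysis.

1. Find out whether the scanner records two orthogonal polarization channels. Being swept-source is not sufficient. If it does not, take dense volumes of the flagged eyes on a polarization-diversity instrument.
2. With the reference powers balanced, use the complex signals E1 and E2 to build a conventional-looking image, |E1 + E2|², and a polarization-independent image, |E1|² + |E2|².
3. Where shadows hide the lamina, convert both to attenuation using μ = ln(1 + I/S)/(2Δ). Here I is linear pixel intensity, S is the summed intensity below the pixel, and Δ is axial pixel spacing. This conversion leaves birefringence artifacts in place.
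4. Find each original gap in the conventional-looking image, so that poor slice matching cannot masquerade as disappearance.
5. Examine that very slice in the polarization-independent image. This is the deciding step. Remove gaps that fill in from the map, retain those that persist without shadowing, and verify each decision on paired en face images.

If only conventional scans are obtainable, the draft should identify the device and say that the peripheral gaps suggested focal defects, although birefringence artifact could not be excluded. He should list central holes separately, as they have not been shown to arise this way, and see whether the hemorrhage association holds when some peripheral gaps are recoded as intact.

I would expect most gaps to stand. However, the artifact's frequency is poorly known and may differ between scanners, so he should not subtract a fixed percentage.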